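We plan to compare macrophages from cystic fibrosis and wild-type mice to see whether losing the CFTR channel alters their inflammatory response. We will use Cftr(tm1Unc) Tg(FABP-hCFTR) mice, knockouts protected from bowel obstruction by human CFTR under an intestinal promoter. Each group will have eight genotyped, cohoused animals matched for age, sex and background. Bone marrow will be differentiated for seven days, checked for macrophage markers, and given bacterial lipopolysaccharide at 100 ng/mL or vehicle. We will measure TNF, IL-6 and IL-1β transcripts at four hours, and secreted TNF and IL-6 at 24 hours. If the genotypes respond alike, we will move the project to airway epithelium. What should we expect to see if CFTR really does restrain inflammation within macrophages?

Lipopolysaccharide activates TLR4 and NF-κB, so removing a brake on that pathway should raise cytokine output. Your four-hour transcripts and 24-hour supernatants suit that question. IL-1β needs a second signal for efficient release, so measuring only its transcript makes sense.

The marrow could bring some inflammatory history from the animal with it. However, cohousing narrows microbial differences, gut correction reduces intestinal disease, and seven days of division and differentiation dilute the original surroundings. Some epigenetic memory could persist, but that is a modest concern. Your dose is also strong enough to hide a small shift in sensitivity, although a failure to shut signaling down should still show, because secreted cytokine accumulates throughout the day.

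The cells also bring the human CFTR transgene, which sits in every macrophage's genome. Only its promoter keeps it quiet, and a promoter fragment inserted at a foreign site can be active outside its intended tissue. Human CFTR works in mouse cells, which is why it rescues the bowel. Macrophages normally make very little CFTR, so even slight leakage could restore a meaningful share of normal function. The two groups could then respond alike even though CFTR matters, and neither genotyping nor macrophage markers would reveal why. I cannot say that this happens in your cells, but it risks producing the very result that would redirect your project.

If CFTR restrains inflammation and your knockout macrophages really lack it, I am fairly confident you will see higher stimulated transcripts and more secreted TNF and IL-6, with little difference under vehicle. Run the experiment with one addition: test RNA from resting and stimulated macrophages for human CFTR, using transgenic intestine as the positive control, and wild-type cells and reactions without reverse transcriptase as negatives. If it is undetectable, similar responses reasonably support moving to epithelium. If it is expressed, treat similar responses as inconclusive until you have tested knockout macrophages without the transgene.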